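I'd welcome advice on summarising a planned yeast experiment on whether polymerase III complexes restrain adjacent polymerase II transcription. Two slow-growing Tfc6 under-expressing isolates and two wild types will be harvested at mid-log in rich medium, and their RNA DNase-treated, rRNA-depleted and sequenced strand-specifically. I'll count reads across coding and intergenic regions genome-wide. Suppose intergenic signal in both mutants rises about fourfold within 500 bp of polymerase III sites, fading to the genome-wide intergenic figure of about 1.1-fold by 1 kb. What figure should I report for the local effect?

Report an increase of about fourfold in intergenic signal within 500 bp of polymerase III sites, in mutant relative to wild type. Give the genome-wide figure of 1.1-fold beside it, and say that the effect fades to that level by 1 kb. If you want the enrichment over background, it is 4/1.1, or about 3.6-fold, and should be labelled as such.

The genome-wide average would misrepresent the local effect, because these sites adjoin only a small share of intergenic DNA and their signal is diluted by everything else.

The mutants' slow growth could alter transcription broadly, but a general change in growth or library normalisation would shift distant regions too. Those barely move, while the rise is centred on polymerase III sites, decays with distance and appears in both isolates, so neither is a good explanation for it.

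Show each isolate's value, the number of sites and a plot of fold change against distance. The headline figure remains roughly fourfold within 500 bp.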